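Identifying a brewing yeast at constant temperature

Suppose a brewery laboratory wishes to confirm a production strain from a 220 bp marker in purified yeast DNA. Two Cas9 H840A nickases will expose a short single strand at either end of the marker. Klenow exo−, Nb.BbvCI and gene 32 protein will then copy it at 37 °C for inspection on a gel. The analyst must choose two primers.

The PCR habit of judging a primer by its entire binding sequence misleads here. Exponential amplification requires a sufficiently stable 3′ overhang, the portion running beyond the exposed flap into the intervening duplex. This requirement is known from PCR fragments and human and soybean DNA, and should be applied to yeast too. Build each primer from a 5′ nicking-site tail, a flap-binding segment and an overhang of roughly 15–25 bases. Then compute the melting temperature for each overhang in isolation, and extend any that does not exceed 50 °C.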